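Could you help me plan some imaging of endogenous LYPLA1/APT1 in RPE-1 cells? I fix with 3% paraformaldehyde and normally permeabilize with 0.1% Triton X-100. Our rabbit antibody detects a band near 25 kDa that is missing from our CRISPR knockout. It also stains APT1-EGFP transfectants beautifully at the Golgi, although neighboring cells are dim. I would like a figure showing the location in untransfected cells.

Those dim neighbors may contain masked APT1 that Triton cannot expose. Expect it mainly in mitochondria, because EGFP probably causes the Golgi pattern.

1. In place of Triton, soak fixed, quenched coverslips for 30 minutes in retrieval buffer (5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0).
2. Keep them immersed and heat at 95°C for 5 minutes.
3. Cool, wash three times or more in PBS, block overnight in 0.5% BSA, and co-stain with mouse anti-TOM20.
4. Success varies across labs, so process wild-type and knockout cells both ways, accepting only staining absent from the knockout.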